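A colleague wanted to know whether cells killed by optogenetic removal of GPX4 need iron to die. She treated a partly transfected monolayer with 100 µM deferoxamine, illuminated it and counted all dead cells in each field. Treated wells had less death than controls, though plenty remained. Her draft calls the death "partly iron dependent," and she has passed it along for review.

"Partly iron dependent" may misdescribe both populations in these wells. Deferoxamine crosses membranes poorly, so it can stop death reaching neighbors while leaving the triggered cells unprotected. A whole-field count blends those outcomes into apparent partial rescue. The triggered cells probably die using intracellular iron, and even hours of deferoxamine pretreatment cannot be relied on to save them.

The essential change is to use a chelator that gets inside. I would repeat the experiment as follows.

1. Dissolve membrane-permeable 2,2′-bipyridyl in DMSO at 15.6 mg/mL (100 mM). Dilute it 1:1000 to 100 µM, and give controls 0.1% DMSO.
2. Find how long unilluminated cells tolerate it. If it is toxic, reduce the dose or imaging time.
3. Mark expressing cells and nonexpressing neighbors before illumination, because the fluorescent tag disappears along with GPX4.
4. Add bipyridyl ahead of the light and keep it there throughout. Try a lead of 30–60 minutes, though the optimum is unknown.
5. Keep separate wells with 100 µM deferoxamine to ask whether spread needs extracellular iron.
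6. Plot percent death against time for each population, and compare areas under the curves.
7. Since bipyridyl also binds other metals, corroborate ferroptosis with 3–5 µM ferrostatin-1. Give it before illumination, as later addition may save only neighbors.
8. Verify that GPX4 still degrades under chelation, and measure light damage using a construct without the degron.

If bipyridyl rescues the triggered cells, she has support for iron dependence even if deferoxamine fails. The evidence behind this advice is narrow, however, and the iron's location is inferred from how the chelators enter cells. Findings also differ among laboratories, so she should use the parallel wells to see whether the distinction holds in her line before rewriting the draft.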